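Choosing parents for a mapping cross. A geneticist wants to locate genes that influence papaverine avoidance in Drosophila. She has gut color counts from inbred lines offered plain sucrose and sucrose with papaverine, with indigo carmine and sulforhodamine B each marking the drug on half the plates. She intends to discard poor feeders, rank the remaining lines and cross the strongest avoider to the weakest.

The ranking should use only plates with sulforhodamine B in the papaverine and indigo carmine in the plain sucrose. Papaverine makes indigo carmine less visible over time, so the opposite pairing can conceal papaverine meals. A line that readily eats the drug, exactly the parent she needs, could appear to avoid it or be discarded as a poor feeder. Averaging both pairings merely halves the bias. She should recalculate participation and (red − blue)/(red + blue + purple) from the red papaverine plates, then check each candidate's dye preference on sucrose alone before crossing.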